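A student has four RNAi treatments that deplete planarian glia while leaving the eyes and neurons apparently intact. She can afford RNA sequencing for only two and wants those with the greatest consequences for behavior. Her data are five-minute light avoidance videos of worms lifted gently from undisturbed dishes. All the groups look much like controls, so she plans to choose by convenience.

**1. Do the videos show that the treatments are interchangeable?**

They do not. Rested worms with few glia can avoid light almost normally, yet arrive late or never after prolonged stimulation that controls tolerate. She could discard her most informative treatment.

**2. What should she measure before choosing?**

She should record a baseline, then shake knockdowns and controls at 50 to 100 rpm for 20 minutes, 25 to 30 centimeters beneath an LED lamp, without warming the water. A brief buzz cannot be assumed to do the same job. She should retest immediately, scoring positions each minute and retaining worms that never arrive. With darker positions scored higher, each treatment's effect is (knockdown after − knockdown before) − (control after − control before), estimated with allowance for batches and repeated measurements.

**3. Which treatments should go to sequencing?**

She should favor the two with the most convincingly negative effects, provided controls still perform well and staining confirms glial loss. Evidence for this challenge is limited, so she should check the ranking in a fresh batch. The targeted genes may also act outside glia.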